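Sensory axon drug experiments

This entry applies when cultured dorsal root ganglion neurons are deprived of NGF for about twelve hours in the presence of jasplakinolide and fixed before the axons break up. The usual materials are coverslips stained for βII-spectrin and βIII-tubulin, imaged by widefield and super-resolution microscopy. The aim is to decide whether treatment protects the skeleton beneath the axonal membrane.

1. Select distal axons by tubulin alone. Selecting by spectrin hides gaps, and healthy proximal axons can appear poorly periodic.

2. Divide spectrin-positive length by total axon length, because 10 µM jasplakinolide empties some stretches while keeping most ordered.

3. Separately subtract the autocorrelation trough near 95 nm from the peak near 190 nm, because withdrawal reduces order without reducing coverage.

4. Report both numbers for drug and vehicle, with and without NGF. Evidence for the gaps is narrow, so your drug-only control must establish their extent.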